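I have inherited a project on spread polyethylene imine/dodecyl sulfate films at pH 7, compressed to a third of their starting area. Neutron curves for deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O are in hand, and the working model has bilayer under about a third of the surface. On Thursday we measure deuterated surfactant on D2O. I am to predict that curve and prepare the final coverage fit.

I should give Thursday's film its own coverage and begin with a monolayer-only prediction. Agreement between the existing curves cannot settle the third, because patches this plentiful may become undetectable when surfactant and water are both deuterated.

What must I remove? Scattering length density is the sum of each component's volume fraction times its own density, corrected for proton exchange. Deuterated bilayer almost matches D2O, whereas its polymer coat stands out. Deleting only the bilayer would leave most of the signal, so both go, while the polymer bound to the monolayer stays. From there I will simulate coverages up to 60%.

In the fit, chains, equimolar headgroups, bound polymer and all thicknesses remain common. The bilayer and lower polymer fractions can differ between contrasts and reach zero. I will keep that freedom only if it clearly beats tying everything.

I cannot assume the outcome under our conditions. A zero would mean that no extended structures were resolved, and I would want repeat films and ellipsometry on every composition before blaming deuteration.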